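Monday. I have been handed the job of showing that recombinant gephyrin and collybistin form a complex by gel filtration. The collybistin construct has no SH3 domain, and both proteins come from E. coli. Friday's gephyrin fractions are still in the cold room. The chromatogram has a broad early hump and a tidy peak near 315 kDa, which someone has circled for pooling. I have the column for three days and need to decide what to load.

I should save the early material near 1.2 MDa as its own pool and test both pools with and without brain lipids. The circled peak is trimer, so using it alone in buffer would give me separate peaks even with the SH3 domain gone. The likely explanation is that trimers suppress the E-domain dimerization needed for assembly. I expect higher oligomers alone and trimers plus lipid to give similar yields, and higher oligomers plus lipid to give the most.

I will take up dried Folch fraction I in buffer containing 1% dodecyl maltoside. Proteins and lipid go in at about 17 µM each, followed by half an hour on ice and a spin. My Superose 6 buffer will be reducing Tris at pH 7.5 with 150 mM NaCl, plus 0.01% detergent for micelle runs.

Then I can compare void heights and each protein's distribution on gels. Since lipid moves collybistin by itself, I need each protein alone with micelles. Retained receptor-loop binding would argue that my early pool is not denatured. Any size above 5 MDa gets recorded as apparent only.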